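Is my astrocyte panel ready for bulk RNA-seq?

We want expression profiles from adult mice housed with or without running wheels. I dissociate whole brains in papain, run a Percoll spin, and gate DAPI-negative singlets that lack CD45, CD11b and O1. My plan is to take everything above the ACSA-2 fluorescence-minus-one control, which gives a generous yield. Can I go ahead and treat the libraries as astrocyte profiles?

You would risk crediting astrocytes with neuronal and endothelial transcripts. Both come along with the ACSA-2-intermediate events above your threshold, and your exclusion antibodies target neither source. Adult neurons mostly die during preparation, but their RNA can still reach the tube, possibly in DAPI-negative fragments.

Keep your upstream gates, then draw separate intermediate and high gates. They look different on forward versus side scatter, which helps you position the cut. Sort just the high cells, using identical criteria for both housing groups. Both unwanted signals should then be very low, which you can verify with Syt1 and Tie1 qPCR.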